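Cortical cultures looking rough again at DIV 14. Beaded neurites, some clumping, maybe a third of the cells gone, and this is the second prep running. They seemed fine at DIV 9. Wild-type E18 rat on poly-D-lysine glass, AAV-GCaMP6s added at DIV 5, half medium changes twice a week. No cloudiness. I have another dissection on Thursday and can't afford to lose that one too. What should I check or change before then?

My first suspect is the AAV, since GCaMP overexpression or a dirty stock fits damage appearing nine days later. Look for bright, filled nuclei, compare any untransduced wells, and check whether the lot or dose changed.

Next is feeding stress or evaporation. Use a fresh B-27 lot and glutamate-free medium, fill the water pan, and change only a third weekly. If clumping preceded beading, suspect the coating, and prepare acid-washed glass now with fresh 0.1 mg/mL poly-D-lysine in borate buffer overnight, rinsed three times.

On Thursday, make those changes and split wells between no virus, your usual dose, a third and a tenth. If the untransduced wells also fail, test for mycoplasma and check incubator CO2. Spare cortex keeps several days refrigerated in Hibernate-E with B-27, in case plating goes badly.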